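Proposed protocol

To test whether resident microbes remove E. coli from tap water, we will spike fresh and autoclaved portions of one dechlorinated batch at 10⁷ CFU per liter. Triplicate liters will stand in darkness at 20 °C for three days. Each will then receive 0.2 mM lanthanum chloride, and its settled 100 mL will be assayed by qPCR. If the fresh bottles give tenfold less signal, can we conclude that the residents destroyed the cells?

Reviewer's comments

The treatment that distinguishes your groups also acts on the liquid in which the measurement is made. When that happens, the groups can differ in how well the target is recovered, and the difference will pass for a biological effect.

Autoclaving is meant here only to kill the residents, but it also affects lanthanum flocculation. Capture can be good in autoclaved tap water and give no enrichment in fresh, probably because of insufficient alkalinity. That alone could produce a tenfold gap in the direction you predict, with every cell still present. You could not attribute it to the residents.

Adding bicarbonate before the lanthanum greatly improves capture in fresh water, whereas bringing both groups to the same pH between 7 and 9 won't rescue it. The improvement is species-dependent and may leave the groups unequal, so revise as follows:

1. At harvest, dissolve sodium bicarbonate to 20 mM (1.68 g per liter) in every bottle.
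2. Then add lanthanum to 0.2 mM, mix for 20 minutes and settle for 60.
3. Assay the supernatant and the homogenized floc phase, multiplying each concentration by its volume.
4. Process extra bottles of both waters immediately after spiking, and measure recovery against a directly extracted spike.
5. Compare the three-day totals only after correcting each water for its own recovery.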